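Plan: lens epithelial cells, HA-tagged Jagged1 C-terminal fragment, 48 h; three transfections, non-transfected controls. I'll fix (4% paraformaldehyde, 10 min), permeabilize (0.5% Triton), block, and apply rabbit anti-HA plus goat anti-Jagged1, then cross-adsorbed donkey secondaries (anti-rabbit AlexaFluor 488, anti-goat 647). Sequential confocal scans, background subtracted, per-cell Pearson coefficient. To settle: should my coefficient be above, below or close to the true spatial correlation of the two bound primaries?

The coefficient should be close to the true spatial correlation of the two bound primaries, at the resolution of the confocal.

What would push it well above is one primary being reported in both channels, either because a secondary recognises the wrong species or because the secondaries bind each other. These reagents leave little room for that. Rabbit and goat IgG are readily distinguished, and cross-adsorption removes most of the antibodies that would recognise both. Both secondaries are raised in donkey, so neither is a target for the other. It would be different if my anti-rabbit were raised in goat, since the anti-goat would then bind it. Any residual cross-binding should be tiny beside the specific signal from an overexpressed fragment, too little to move the coefficient appreciably. The non-transfected cells will also show how much 488 signal appears without any HA present.

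The optics keep the channels independent too. AlexaFluor 488 and 647 are widely separated spectrally, and sequential scanning makes bleed-through negligible. Pearson's coefficient is insensitive to linear differences in brightness, and calculating it within each cell keeps shared empty background from inflating it. Photon noise will lower it slightly, but not much with bright, unsaturated images.

I can therefore take the per-cell values as a fair measure of how closely the bound anti-HA and anti-Jagged1 coincide, and summarise them by transfection, with n = 3.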